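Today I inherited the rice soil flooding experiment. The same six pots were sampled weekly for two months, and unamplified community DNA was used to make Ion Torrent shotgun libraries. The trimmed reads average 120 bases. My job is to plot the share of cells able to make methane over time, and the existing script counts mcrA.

One curve will not convince me. Short fragments of other proteins could swamp a rare marker and distort its trend, even with curated references. I will add the required subunits mcrB and mcrG, calculating hits ÷ length ÷ copies per carrier for each, relative to mean hits ÷ length for universal single-copy genes. All three must agree in level, lineages and direction over time. Otherwise, I will recount using shared lineages. If gaps persist, I will show every curve and tentatively prefer the lower, taxonomically plausible ones, remembering that sparse references can undercount.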